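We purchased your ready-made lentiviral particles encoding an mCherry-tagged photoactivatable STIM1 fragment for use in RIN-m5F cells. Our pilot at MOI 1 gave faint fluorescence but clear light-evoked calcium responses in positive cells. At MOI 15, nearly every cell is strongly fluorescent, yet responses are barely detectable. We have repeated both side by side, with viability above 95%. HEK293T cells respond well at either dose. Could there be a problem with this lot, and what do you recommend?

The lot is probably fine, since it works in HEK293T and at MOI 1. My best bet is too much actuator for the cells' own Orai channels. In β-cell lines, responses can fall as expression rises, even when HEK293T responds well. The mechanism is uncertain: excess actuator may interfere with scarce channels, or its dark activity may raise resting calcium or inactivate them.

Compare untransduced, MOI 1 and MOI 15 cells, handled under red light, using a far-red calcium dye that avoids both photoactivation and mCherry overlap:

- Plot each cell's response against mCherry brightness. A downward slope supports excess actuator.
- Check resting calcium. A high baseline that falls with EGTA or an Orai inhibitor supports dark activity, which calls for less expression.
- Deplete stores with 1 µM thapsigargin in calcium-free buffer, then restore 2 mM calcium. Weak entry only at MOI 15 suggests suppressed Orai function, so lower the dose and assay sooner.
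- Inspect mCherry. Bright aggregates suggest unusable protein, again favouring a lower dose.

For your next run, try MOIs of 0.5, 1, 2, 3 and 5, keep the plates dark, and assay at about 72 hours. Recording in low glucose, around 3 mM, can reduce spontaneous calcium activity. Choose by response size, since faint fluorescence is perfectly acceptable.

If you need nearly all cells positive, transduce at MOI 1 and sort the dim positives, or select if the vector carries a resistance marker. Unless you're studying endogenous Orai, you can also coexpress human Orai1, which should make responses less dependent on dose. Confirm that bright cells recover and resting calcium stays low.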